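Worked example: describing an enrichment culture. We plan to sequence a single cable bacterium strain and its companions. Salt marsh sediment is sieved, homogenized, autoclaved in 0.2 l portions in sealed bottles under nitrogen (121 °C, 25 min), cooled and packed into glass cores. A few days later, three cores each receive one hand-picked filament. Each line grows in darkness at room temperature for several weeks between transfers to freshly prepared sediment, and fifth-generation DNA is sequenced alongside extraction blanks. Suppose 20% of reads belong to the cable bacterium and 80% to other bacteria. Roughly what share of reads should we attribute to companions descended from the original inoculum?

The share cannot be determined from these data. It lies somewhere up to 80% and could be much lower.

Assigning all 80% to the original companions assumes that the sediment contributes nothing. However, heat moves through mud mainly by conduction, and the centre of a 0.2 l portion may need most or all of a 25-minute cycle just to approach 121 °C. Marsh sediment is rich in spores, and even a few survivors could multiply substantially during weeks in a nutrient-rich medium with little competition. Residual DNA from killed cells may add further reads.

Five transfers do not dilute this source away, because each supplies fresh sediment, and earlier survivors can travel with the culture. All three lines share the problem, while extraction blanks reveal only contamination from processing.

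Sequence uninoculated cores from the same sediment batches, incubated alongside the cultures, and compare their strains with those in the cultures and, if possible, on the source filaments. Until then, describe the 80% as other bacteria of undetermined origin.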